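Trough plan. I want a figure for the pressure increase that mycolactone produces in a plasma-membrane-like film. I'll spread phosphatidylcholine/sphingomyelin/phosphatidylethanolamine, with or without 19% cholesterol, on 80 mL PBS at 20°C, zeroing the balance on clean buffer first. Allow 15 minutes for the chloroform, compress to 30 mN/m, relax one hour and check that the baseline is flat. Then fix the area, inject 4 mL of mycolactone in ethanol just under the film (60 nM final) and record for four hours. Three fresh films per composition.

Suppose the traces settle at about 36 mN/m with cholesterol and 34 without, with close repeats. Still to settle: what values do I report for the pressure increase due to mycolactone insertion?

I can't report either rise, 6 or 4 mN/m, as mycolactone insertion. Adding 4 mL to 80 mL makes the subphase nearly 5% ethanol, enough to lower the surface tension of clean buffer by roughly 15 mN/m. The shift under a packed film will differ, but could account for the whole signal, and the raised liquid level also shifts a plate's reading. Ethanol may affect the two compositions differently, so even the 2 mN/m gap is unsafe. Close repeats would simply reproduce these errors.

I'll instead inject about 4 µL of 1.2 mM stock, still giving 60 nM, and report each rise after subtracting a matched ethanol blank for that composition.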